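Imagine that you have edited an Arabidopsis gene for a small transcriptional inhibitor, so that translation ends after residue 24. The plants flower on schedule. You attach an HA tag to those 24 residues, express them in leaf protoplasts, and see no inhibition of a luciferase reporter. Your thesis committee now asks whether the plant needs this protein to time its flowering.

You cannot tell them yet, because the plant and the protoplasts were given different molecules. The bare peptide might do the whole job, while even a small tag could spoil its folding or binding. We have little evidence on how often that happens, so you check.

Put the exact edited allele, untagged, beside wild type and a version that makes no peptide. From normalized signals, calculate (no peptide − edited)/(no peptide − wild type). Near zero supports loss, and near one means inhibition survives. Then score flowering in plants that make no peptide at all.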